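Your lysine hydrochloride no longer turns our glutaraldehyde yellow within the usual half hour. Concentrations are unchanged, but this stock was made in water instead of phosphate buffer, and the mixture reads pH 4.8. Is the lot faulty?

The lot is very probably fine, and the pH explains it. Yellowing requires unprotonated amino groups, which are scarce at pH 4.8. Lysine hydrochloride in water is mildly acidic and barely buffered, and the reaction releases more acid.

1. Remake the stock in 0.1 M phosphate and adjust it to pH 7.4 with NaOH after the lysine dissolves. Avoid Tris, which also reacts with glutaraldehyde.
2. Mix a small portion with glutaraldehyde and check that the pH stays above 7. The color should return within your usual half hour.
3. If it stays colorless, try fresh glutaraldehyde, then compare another lysine lot or glycine. If only this lot fails, send us the lot number.

If you use this mixture for quenching, treat the colorless batch as still containing active glutaraldehyde.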